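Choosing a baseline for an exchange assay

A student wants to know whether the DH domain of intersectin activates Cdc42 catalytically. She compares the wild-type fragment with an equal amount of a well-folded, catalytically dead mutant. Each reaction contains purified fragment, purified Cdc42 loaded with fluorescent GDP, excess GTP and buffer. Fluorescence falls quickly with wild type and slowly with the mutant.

Use the mutant as the negative control. Fit each trace to an exponential decay and subtract the mutant's rate constant from the wild type's to obtain the catalyzed rate. In cells, a dead DH domain can raise Cdc42-GTP, apparently by displacing endogenous exchange factors from their inhibitor, myosin II. Findings on that vary among laboratories, so check any cellular follow-up against the tag alone. These reactions, however, contain neither myosin nor another exchange factor to release. The faster decay can be read as catalysis.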